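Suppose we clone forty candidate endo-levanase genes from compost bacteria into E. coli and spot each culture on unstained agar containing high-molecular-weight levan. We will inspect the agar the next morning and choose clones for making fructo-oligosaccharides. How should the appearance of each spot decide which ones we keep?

Keep clones with either a cloudy halo or a clear zone, and confirm them by thin-layer chromatography (TLC). This rule follows from how a zone arises.

Enzyme spreads from a spot and cuts levan, but the eye detects only changes in light scattering. Picking only clear zones assumes that cutting always makes agar more transparent. Yet E. coli BL21(DE3) expressing the endo-levanase BT1760 can form a wide cloudy halo containing oligosaccharides, while concentrated purified enzyme gives a clear centre with a cloudy border. Partial digestion probably clouds the agar, but the rule does not depend on that explanation. An active clone can lack clearing, so the products must decide.

Melt plugs from each zone, distant agar and an empty-vector spot, and run them on TLC. An oligosaccharide ladder confined to the zone indicates endo-cleavage.

Compost enzymes may look different, so first watch enzyme dilutions, heated enzyme, buffer, and expressing and empty-vector cells for two days, with and without levan. Count cloudiness if it needs both active enzyme and levan and coincides with oligosaccharides. Otherwise, screen all forty directly by TLC.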